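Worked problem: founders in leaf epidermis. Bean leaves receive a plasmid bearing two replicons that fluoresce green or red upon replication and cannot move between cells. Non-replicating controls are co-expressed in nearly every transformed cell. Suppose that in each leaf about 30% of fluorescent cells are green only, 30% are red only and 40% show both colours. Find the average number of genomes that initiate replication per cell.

Converting a double-positive fraction directly into a founder number goes wrong when one colour supplies most of the founders, as can happen even on a shared plasmid. Such an imbalance shows itself as unequal single-colour classes. Here those classes match in every leaf, so the shares are equal and the standard conversion applies.

Let f be the fraction of fluorescent cells showing both colours. For independent, Poisson-distributed founders, the mean is

λ = 4 artanh(f) = 2 ln[(1 + f)/(1 − f)].

Substituting f = 0.40 gives λ of about 1.7. This mean allows for cells in which nothing began replicating. Among fluorescent cells alone, the mean is λ/(1 − exp(−λ)), or about 2.1.

To obtain an interval, resample whole leaves with replacement and repeat the calculation. Report both means along with the green share of one half. The answer counts only lineages that became detectable, and it is an average, so some individual cells will have had considerably more founders.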